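Dear colleague,

To hold living bacteria on an electrode, one can grow a gel around them, using current to oxidize a mediator that links polymer chains. With little mediator, hardly any gel forms despite longer runs, probably because the cells intercept it. The concentration has to be chosen with cells present.

Yeast engineers meet a related limit when they tether enzymes to fat droplets. Two tethered enzymes can give less product than the best one alone, probably through competition for surface. In each case the result seems governed by a resource that several parties need. Now to your project.

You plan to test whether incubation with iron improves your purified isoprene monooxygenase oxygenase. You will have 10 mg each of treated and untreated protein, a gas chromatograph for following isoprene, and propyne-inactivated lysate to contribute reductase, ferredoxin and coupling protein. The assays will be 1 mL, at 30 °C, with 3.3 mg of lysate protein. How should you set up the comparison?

Your lysate is also a ration, like the mediator or the droplet surface, and every oxygenase molecule draws on it. An excess lowers the overall rate, probably by sequestering partners so that fewer complexes are complete. Dose generously and both samples could look lifeless, persuading you that iron does nothing. Because the rivals here are copies of the very protein you are testing, you cannot leave one out, as the yeast engineers can. You must adjust its amount.

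Begin at 0.1 mg per mg of lysate protein, a rough empirical guide, and remember that two and a half times as much can fail. Test both samples at 0.08, 0.17, 0.33 and 0.66 mg in the same lysate. Subtract the inactivated lysate's own rate, and compare slopes only where rate is proportional to dose.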